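An electrophysiologist calibrating a voltage dye naturally assumes that published ion permeabilities will do for calculating the reference voltages. If the sodium and chloride values are too high, however, the calculated range shrinks, and the dye seems too sensitive. The fit stays smooth, because an error in a supplied number simply reappears in the fitted one.

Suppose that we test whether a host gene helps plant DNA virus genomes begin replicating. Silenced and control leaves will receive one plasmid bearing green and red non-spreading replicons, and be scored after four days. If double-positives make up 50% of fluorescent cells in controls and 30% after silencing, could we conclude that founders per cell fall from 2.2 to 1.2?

Those conversions also contain a supplied number, an even colour split. Like the permeabilities, it goes untested, while founder number, like dye sensitivity, takes up the error. Imbalance removes double-positives and so imitates a loss of founders.

The conclusion is therefore unsafe. Linked replicons arrive together, yet one may supply only 13–32% of founders, and shares vary between repeats. Count green-only (G), red-only (R) and double-positive (B) cells, and calculate the mean as ln(1 + B/R) + ln(1 + B/G). The first term is green's contribution. If a silenced leaf gave G = 60, R = 640 and B = 300, its 30% would mean 2.2 founders, 18% of them green. Estimate both quantities for every leaf before comparing treatments.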